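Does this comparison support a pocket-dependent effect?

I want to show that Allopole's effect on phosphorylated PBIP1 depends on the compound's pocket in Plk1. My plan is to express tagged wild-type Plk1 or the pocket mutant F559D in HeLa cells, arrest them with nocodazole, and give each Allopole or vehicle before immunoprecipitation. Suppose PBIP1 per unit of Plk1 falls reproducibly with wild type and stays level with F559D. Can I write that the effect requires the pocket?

Best answer: Yes, that is the right reading.

Trouble arises when someone takes a fainter band as proof that a drug directly blocks binding. In mitotically arrested HeLa cells, Allopole cuts recovery of phosphorylated BubR1, Bub1 and Cdc25C by about a third to more than half, even on Plk1 that resists it. Labs differ on this, so you should check your own partner with drug and vehicle on resistant bait. Your design already does that.

What settles your case is that you are claiming only dependence on the pocket. PBIP1 could leave wild-type Plk1 because it is displaced. It could also leave because Plk1 makes PBIP1's docking phosphosite itself, and the active drug, Allopole-A, inhibits that kinase activity in vitro. By either route, an effect that disappears when you mutate the pocket supports your claim. You would need purified polo-box domain, phosphopeptide and Allopole-A only to go further and claim direct blockade.

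Run your four conditions and, if they come out as you describe, write that Allopole reduces PBIP1 association in a pocket-dependent manner.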